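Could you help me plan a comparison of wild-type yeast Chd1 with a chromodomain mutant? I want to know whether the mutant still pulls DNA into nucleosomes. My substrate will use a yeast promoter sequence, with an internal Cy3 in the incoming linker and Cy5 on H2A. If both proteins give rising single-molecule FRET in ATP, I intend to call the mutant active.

Hold that verdict until you know what each protein does without hydrolysis. With human CHD4 on Widom 601 nucleosomes, binding alone produces roughly half the ATP rise and equally common resets, and an internal entry-side AF555 reduces sliding. If Chd1 behaves similarly, a mutant that merely binds could look active.

Image each protein with no nucleotide, with non-hydrolysable AMP-PNP and with ATP, and count only the rise beyond both controls. Also remodel matched nucleosomes with and without Cy3, running them together on a native gel with one stain. A repeatable shortfall in the Cy3 lanes indicates label interference.

Is this sure to work for Chd1? You can rely on the comparisons to test whether your signal needs hydrolysis and whether your label hinders sliding. You cannot borrow the CHD4 proportions, because those effects aren't established for your enzyme, dye or sequence, and even CHD4 findings vary among labs. Measure your own background, and score the mutant as active by FRET when its ATP rise exceeds its own two controls.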